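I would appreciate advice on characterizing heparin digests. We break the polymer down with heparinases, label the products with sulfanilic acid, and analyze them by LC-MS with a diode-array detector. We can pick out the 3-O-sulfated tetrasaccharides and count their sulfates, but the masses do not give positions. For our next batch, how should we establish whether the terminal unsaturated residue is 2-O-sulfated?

Build the assignment around removal of that sulfate by Δ4,5 2-O-sulfatase. The familiar shortcut, treating resistance to Δ4,5-glycuronidase as proof of sulfation, overcalls it. Many 3-O-sulfated tetrasaccharides resist with the position free, even while other compounds in the tube digest completely.

1. Set some digest aside before labeling.

2. Take 100 µL of labeled digest and dilute it three- to fivefold with 5 mM sodium phosphate, pH 7.0. Incubate for 24 hours at room temperature with 20 milliunits of sulfatase as the only enzyme. Include an untreated sample and, ideally, a tetrasaccharide known to be 2-O-sulfated.

3. Overlay the 265 nm traces and examine the masses. Score a peak as positive when its loss accompanies growth of a product 79.96 Da lighter. Correct for ion-pairing adducts and expect an m/z drop of 79.96/z, where z is the charge. Insist on a different retention time to rule out in-source loss. A peak that stays unchanged is probably unsulfated there.

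4. Measure existing peaks as well as new ones, since the product is often already present. Connect isomers to products by balancing decreases against increases, ideally across fractions with different isomer ratios. Suspect coelution if conversion is partial.

5. Take spectra of the unlabeled compounds. The terminal sulfate shifts the maximum near 232 nm down by roughly 2 nm. Such a small difference requires known sulfated and unsulfated compounds measured under identical conditions.

6. Report an assignment when both tests concur, and otherwise call it tentative. If glycuronidase cleaves a separate aliquot, that supports a free 2-OH and hints at neighboring 6-O-sulfation. Its failure after sulfatase treatment does not overturn a positive result.

These tests say nothing about other positions or saturated chain ends. Evidence for the resistance is limited to Flavobacterium enzymes, and a contribution from the label has not been excluded, so verify important new structures with standards or NMR.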